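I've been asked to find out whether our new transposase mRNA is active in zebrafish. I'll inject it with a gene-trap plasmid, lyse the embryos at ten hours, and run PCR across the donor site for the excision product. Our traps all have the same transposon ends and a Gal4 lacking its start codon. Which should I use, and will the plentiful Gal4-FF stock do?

That would mean a weakened activator made only as a fusion, at whatever level a host gene allows. Signals produced that way can be too faint to see, which is probably why Gal4-FF traps can yield no lines, and why I'd choose Gal4-VP16 for a screen.

But the loss matters only if my answer passes through reporter activation. Mine comes from DNA. Transposase cuts at the transposon ends whatever the cargo's strength as an activator, so even embryos that would never glow can give the band.

I'll use the Gal4-FF stock, inject with and without mRNA, and take a transposase-dependent excision product as evidence of activity.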